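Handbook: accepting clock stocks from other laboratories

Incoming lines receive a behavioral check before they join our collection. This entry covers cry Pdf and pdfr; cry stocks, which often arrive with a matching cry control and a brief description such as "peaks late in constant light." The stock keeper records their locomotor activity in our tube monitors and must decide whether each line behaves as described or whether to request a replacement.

Test the line at several light intensities before judging it. These double mutants change phase with brightness while cry controls barely move, so a correct "late" stock can look normal or even early in a single incubator.

1. Ask for the sender's intensity and lamp type, because equal lux from different lamps need not be equivalent.
2. Run about 30 flies per genotype at each of 30, 300 and 1,000 lux, measured at the tubes. Match temperature and entrainment so that only brightness varies.
3. Take each fly's fitted cosine peak on the second day of constant light, since these rhythms soon fade.
4. Continue through day nine for period and rhythmicity. Over half may score arrhythmic, so that alone does not justify rejection.
5. Compare circular means at each intensity as ((mutant − control + 12) mod 24) − 12, which makes later peaks positive. Bootstrap flies to assess changes between intensities.
6. Repeat the series, because runs can disagree by a few hours.
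7. Write the intensity beside every phase on the stock card. Settle doubts by genotyping, since exact phases differ between laboratories.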